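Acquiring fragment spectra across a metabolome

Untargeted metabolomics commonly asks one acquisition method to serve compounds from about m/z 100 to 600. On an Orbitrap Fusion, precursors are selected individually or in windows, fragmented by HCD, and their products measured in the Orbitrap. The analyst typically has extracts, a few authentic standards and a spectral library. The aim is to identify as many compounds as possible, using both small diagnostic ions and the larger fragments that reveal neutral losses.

The bottom of the fragment scan influences how well its top is detected. For these scans, a working estimate is:

Upper useful m/z ≈ 5 × first mass.

The intuitive start of 50, satisfactory on a Q Exactive, thus weakens fragments above about 250. A general method should instead begin near 85, reaching approximately 425. Smaller fragments are collected in a separate scan or injection from 50, restricted to precursors below 250.

Because laboratories disagree about this effect, it must be checked locally. Standards spanning the mass range are acquired at first masses of 50, 70, 85 and 100 under constant collision energy and ion filling. The analyst compares the absolute signals of heavy fragments and intact precursors and selects the lowest setting that preserves the necessary ions. Energy is optimized afterward, since missing heavy ions can mimic excessive fragmentation. Library agreement is then assessed separately for larger compounds.

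The estimate should not be assumed to cover MS1 scans, ion trap detection or newer Tribrids.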